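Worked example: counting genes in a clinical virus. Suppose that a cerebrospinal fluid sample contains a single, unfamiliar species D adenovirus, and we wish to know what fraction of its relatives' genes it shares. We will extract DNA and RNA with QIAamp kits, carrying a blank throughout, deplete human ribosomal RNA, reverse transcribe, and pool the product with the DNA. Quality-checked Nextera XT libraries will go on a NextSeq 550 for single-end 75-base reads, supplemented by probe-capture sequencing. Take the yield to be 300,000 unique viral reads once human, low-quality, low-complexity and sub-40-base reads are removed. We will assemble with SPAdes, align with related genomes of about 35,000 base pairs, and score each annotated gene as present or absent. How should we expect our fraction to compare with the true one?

I'll start with how much sequence there is. Three hundred thousand unique reads of up to 75 bases give about 22 million bases, or roughly 640-fold coverage of a 35,000-base genome. Even if every read were only 40 bases long, I'd have about 340-fold. Adenovirus has a double-stranded DNA genome and the DNA goes into the library, so detecting a gene doesn't depend on its being expressed.

Could I still lose a stretch and mistake it for a deletion? Nextera coverage varies with base composition and falls at the ends of linear molecules, and capture favours sequence resembling the probes. But losing a gene would take a roughly hundredfold drop in depth across most of its length. Ordinary bias is much smaller, the uncaptured library helps with divergent regions, and the ends are inverted terminal repeats without coding genes. Those repeats or short tandem repeats might break a contig, but the genome is mostly unique sequence, and there is no second strain to confuse SPAdes. A gene split between contigs is still detectable.

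I also wonder whether an unfamiliar gene could be too divergent to recognise. Species D viruses vary considerably in hexon, penton, fibre and parts of E3. However, de novo assembly recovers those regions without needing a close reference, and conserved gene order and translated sequence should identify them. Only an unusually strict nucleotide cutoff would be likely to score them as absent.

So I expect our fraction to match the true one closely, and probably exactly for well-annotated genes. I'd confirm any apparent absence by looking for reads spanning the deletion junction, with good depth on both sides. At this coverage, an absence supported that way is most likely real.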